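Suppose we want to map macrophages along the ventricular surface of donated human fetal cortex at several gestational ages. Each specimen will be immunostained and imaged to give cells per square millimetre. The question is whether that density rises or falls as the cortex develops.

Observed density equals living density times the fraction retained, so age-dependent retention could imitate development. In E13.5 mouse pallium, mounted cryosections lose and displace surface macrophages. There, overnight whole-embryo fixation, 500 µm vibratome slicing in 1% agarose, and re-embedding in 1% agarose before staining together give nearly living values. Human tissue may behave differently, which calls for a check. Fix specimens as intact as practical, try that slicing and re-embedding, and compare counts and coverage with neighbouring cryosections, remembering that both could lose cells. Run this pilot at each age before fitting a trend.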